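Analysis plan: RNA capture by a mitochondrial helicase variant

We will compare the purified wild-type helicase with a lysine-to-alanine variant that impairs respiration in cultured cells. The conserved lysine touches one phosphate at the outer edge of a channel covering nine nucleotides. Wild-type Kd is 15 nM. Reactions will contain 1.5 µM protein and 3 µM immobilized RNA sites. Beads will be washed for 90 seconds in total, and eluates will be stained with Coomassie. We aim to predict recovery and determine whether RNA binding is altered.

**Expected result.** We predict a variant band close to wild type or slightly weaker. Conservation and the respiratory defect suggest that the lysine matters, but they do not tell us how much binding energy it supplies. Nearly all of the interface remains. Evidence for this expectation is limited and differs among laboratories, so we will test it directly.

**Occupancy before washing.** For total protein P and total sites R, we will calculate the bound fraction as

f = [S − sqrt(S² − 4PR)]/(2P), with S = P + R + Kd.

This gives about 99% at 15 nM, 92% at 150 nM and 59% at 1.5 µM. At our concentrations, a tenfold loss of affinity would therefore barely change the amount captured.

**Loss during washing.** We will model survival as exp(−koff × t), assuming no rebinding over wash time t. An illustrative dissociation rate of 0.002 per second leaves 84% after 90 seconds. Twice that rate leaves 70%, and ten times that rate leaves 17%. We have no structural reason to predict the largest change, and will not assume that moderate salt causes it.

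**Measurement.** Eluate intensities will be corrected for background and divided by input. Similar values will be reported as retained binding. Any claim about affinity will rest on gel shifts in which protein is titrated against RNA held well below Kd.

**If recovery is low.** We will check folding, ask whether the contact is more buried or base-specific than modeled, and test whether binding is already marginal in the assay buffer.

**If affinity is largely preserved.** We will examine other explanations for the respiratory defect, starting with binding to partner proteins, because an exposed lysine may serve more than one interface.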